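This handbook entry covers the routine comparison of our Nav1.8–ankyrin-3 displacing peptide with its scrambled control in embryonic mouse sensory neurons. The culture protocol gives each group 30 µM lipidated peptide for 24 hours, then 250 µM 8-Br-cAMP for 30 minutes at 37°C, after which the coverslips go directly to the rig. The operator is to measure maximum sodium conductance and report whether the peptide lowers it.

Disrupted anchoring goes undetected in conductance measurements when these neurons are recorded unstimulated. Our protocol already ends with 8-Br-cAMP for both groups, so the cells arrive in the state that reveals the effect and the ordinary comparison is valid.

1. Take the coverslips as supplied and record promptly. They need no additional treatment, because the stimulation has just been done.

2. Establish whole-cell voltage clamp in 500 nM tetrodotoxin and obtain maximum conductance. The remaining sodium current is chiefly that of Nav1.8.

3. Record peptide and scramble coverslips on the same day, so that differences between sessions are not mistaken for a treatment effect.

4. Log each cell's capacitance. Stimulated cells treated with peptide can have larger values, which would magnify an apparent loss of conductance per picofarad.

5. Express the difference between the group means as a percentage of the scramble mean. A working peptide should give a reduction in the region of a third. Enter the result as the measure of peptide activity, and continue with the protocol unchanged.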